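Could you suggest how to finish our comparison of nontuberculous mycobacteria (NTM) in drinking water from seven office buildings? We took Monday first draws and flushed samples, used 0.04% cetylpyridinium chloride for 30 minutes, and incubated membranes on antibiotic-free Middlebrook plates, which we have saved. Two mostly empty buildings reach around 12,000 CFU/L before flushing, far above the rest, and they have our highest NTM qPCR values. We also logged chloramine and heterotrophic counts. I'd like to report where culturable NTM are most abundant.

The usual course is to rank colony totals and cite qPCR as support, but abundant background organisms can survive treatment in sufficient numbers to fill your highest plates. Stagnation can raise qPCR at the same time, without those colonies being NTM.

Treat heterotrophic counts in the thousands per millilitre as an approximate warning. Randomly select at least 10% of every sample's colonies for MALDI-TOF against a mycobacterial library. Rank by presumptive CFU/L × (confirmed NTM ÷ isolates analyzed), calculated sample by sample. Where little remains despite high qPCR, report both and call the culture compromised.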